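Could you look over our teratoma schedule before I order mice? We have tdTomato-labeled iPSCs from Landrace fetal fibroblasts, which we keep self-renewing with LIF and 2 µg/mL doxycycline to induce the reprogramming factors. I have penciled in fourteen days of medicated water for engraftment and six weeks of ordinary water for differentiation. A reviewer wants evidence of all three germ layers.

Keep the doxycycline going until each tumor is close to 10 mm, then allow just one week without it. Even a well-established graft may still need the factors and can shrink to half its width within that week. Your schedule could leave you with a false negative.

Inject 1.5 million cells under the skin of at least six NOD-SCID mice per group, as only about half may develop tumors. Start 2 mg/mL doxycycline in the water that day, and expect roughly seven weeks of dosing, subject to your humane endpoints. Follow untreated controls equally long.

Once you change the bottles, use calipers daily. Take the tumor on day seven, or earlier if it drops to 5 mm or half its diameter. Do not wait for it to recover. Alongside histology, look for βIII-tubulin, smooth muscle actin and SOX17 in tdTomato-positive cells.

The timing has little evidence behind it, so let your own measurements guide you. Tell the reviewer that positive staining demonstrates differentiation after transgene-supported growth, without proving complete reprogramming.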